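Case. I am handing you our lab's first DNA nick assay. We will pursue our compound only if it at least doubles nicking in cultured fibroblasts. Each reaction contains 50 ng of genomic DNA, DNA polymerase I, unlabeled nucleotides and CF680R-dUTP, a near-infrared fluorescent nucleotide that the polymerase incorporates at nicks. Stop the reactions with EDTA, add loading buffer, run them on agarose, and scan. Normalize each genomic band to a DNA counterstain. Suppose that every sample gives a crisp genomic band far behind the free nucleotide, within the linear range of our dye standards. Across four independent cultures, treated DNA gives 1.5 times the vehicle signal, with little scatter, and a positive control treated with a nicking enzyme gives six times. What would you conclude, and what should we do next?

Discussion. At face value, 1.5 falls short of two and the compound is out. But our threshold concerns nicks, and the fluorescence ratio only equals the nick ratio if DNA without nicks would give almost no signal. Let's see what could compress it.

The reaction might be running out of nucleotide, or the scanner might be saturating. The sixfold positive control and linear dye standards argue against both. Unequal loading is covered by the counterstain, and four consistent cultures make chance an unlikely explanation.

Could unincorporated dye contribute? The free nucleotide runs far ahead, so simple overlap is excluded. Yet that only shows that the dye in the band travels with DNA. It does not show that polymerase put it there. Near-infrared dyes are large aromatic molecules that can stick to things, and these reactions go straight onto the gel without cleanup. EDTA stops the enzyme but need not release bound dye. I don't know that this conjugate sticks to genomic DNA, but if it does, the band would be crisp, reproducible and proportional to DNA mass, so normalization would preserve the error.

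How much would matter? If half the vehicle signal were background, subtracting it would leave 0.5 for vehicle and 1.0 for treatment, exactly a doubling. The positive control would still look excellent, so it cannot exclude this. Nicks introduced during extraction could also raise the baseline, although those would be real polymerase substrates and would remain a limit on any inference about intact cells.

I would conclude that treatment very probably increases labeling, but that we cannot yet reject a doubling. Next I would rerun the existing vehicle and treated DNA with and without polymerase, keeping the fluorescent nucleotide and everything else identical, and subtract each enzyme-free signal before taking the ratio. If the corrected ratio reaches two, we pursue the compound. If it stays clearly below two, it has missed our bar in this assay and we drop it.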